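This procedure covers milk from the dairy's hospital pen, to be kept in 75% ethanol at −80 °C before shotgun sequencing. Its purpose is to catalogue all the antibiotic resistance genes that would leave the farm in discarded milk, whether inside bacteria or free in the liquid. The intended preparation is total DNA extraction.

1. Confirm the purpose. Host depletion is appropriate when cow reads would hide scarce Brucella, even in ethanol-stored milk. This catalogue includes free DNA, which depletion digests.
2. Mix the sample and take a whole aliquot, so that no fraction is discarded.
3. Prepare kit blanks, because reagents can contribute DNA of their own.
4. Extract total DNA as usual, which retains genes from both inside and outside cells, and sequence the extracts together with the blanks.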